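How can something pass inspection and still fail at its job? Tiny channels cast in a water-softening plastic composite reproduce their mold faithfully, yet lose much of their depth when soaked and heat sealed. Inspecting the fresh casting promises more flow than the device delivers.

Nerve branches in ageing, poorly flying mutant flies also look reassuring. A membrane stain shows them as long as ever, even while their synapses decay. In both cases, the inspection covers less than the job demands.

Exercise.

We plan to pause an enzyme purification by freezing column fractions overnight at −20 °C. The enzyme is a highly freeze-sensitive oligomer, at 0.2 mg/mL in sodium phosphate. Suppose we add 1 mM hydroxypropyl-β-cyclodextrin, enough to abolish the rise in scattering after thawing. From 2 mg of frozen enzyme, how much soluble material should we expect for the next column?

Solution. The scattering trace, like the casting or the nerve outline, answers an easier question than ours. It shows whether particles are still growing, and misses their formation during freezing. Answering "2 mg" could therefore overstate the yield enormously.

The yield is unknown and could be almost nothing, since a flat trace doesn't demonstrate rescue. Although some proteins benefit from low doses, an enzyme like this can need 75 mM. Before committing the fractions, freeze small portions with 0.1–100 mM additive, thaw and ultracentrifuge. Expected yield is 2 mg multiplied by the ratio of supernatant absorbance to never-frozen absorbance. Use the dose at which nothing is lost.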